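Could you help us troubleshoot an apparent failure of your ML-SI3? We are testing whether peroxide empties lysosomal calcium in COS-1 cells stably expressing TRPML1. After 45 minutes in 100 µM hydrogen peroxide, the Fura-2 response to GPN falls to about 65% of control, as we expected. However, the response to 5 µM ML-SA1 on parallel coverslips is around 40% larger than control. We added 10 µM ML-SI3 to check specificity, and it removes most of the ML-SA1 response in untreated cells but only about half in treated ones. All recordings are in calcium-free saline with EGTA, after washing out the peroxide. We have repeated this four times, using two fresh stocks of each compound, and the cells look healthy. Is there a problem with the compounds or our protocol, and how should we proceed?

Your compounds are probably fine, since ML-SI3 works in untreated cells. Most likely, peroxide has sensitised TRPML1, which oxidants can persistently activate. The resulting leak would partly drain lysosomes, lowering the GPN response, while stronger gating outweighs the smaller store and enlarges the ML-SA1 peak, even with overexpression. Oxidant-activated channels may also need more ML-SI3, which competes with ML-SA1.

Titrate ML-SA1 (0.3 to 30 µM) in both groups, then test 10, 25 and 50 µM ML-SI3, preincubated for ten minutes, against equally effective agonist doses. A leftward shift with restored block supports sensitisation.

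If a resistant signal remains, suspect ER release or impaired calcium clearance. Try predepleting the ER with 1 µM thapsigargin, and check peroxide-treated parental or knockout cells. Lysosomal patching would settle it, with larger basal currents expected after peroxide.

Depletion by leak is still an inference. To test it, include 50 µM ML-SI3 during peroxide exposure, alongside an inhibitor-only control, and look for GPN rescue, bearing in mind that GPN also depends on lysosomal pH and can mobilise ER calcium.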